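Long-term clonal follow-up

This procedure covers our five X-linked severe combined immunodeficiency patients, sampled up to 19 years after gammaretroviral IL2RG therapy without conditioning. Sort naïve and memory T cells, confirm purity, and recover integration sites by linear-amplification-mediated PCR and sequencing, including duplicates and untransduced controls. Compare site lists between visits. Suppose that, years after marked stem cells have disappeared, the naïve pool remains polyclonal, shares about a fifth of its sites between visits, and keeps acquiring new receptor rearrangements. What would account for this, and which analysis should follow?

I start with what an integration site records: descent from one transduced cell. A recurring site could mean a surviving progenitor or simply long-lived T cells. If production had stopped, I could still see shared sites, whether from old naïve cells or memory stem cells in the gate, but the repertoire should gradually narrow and excision circles should dwindle. Mature cells do not keep generating new rearrangements. Sparse sampling can make old receptors look new, so I would corroborate with excision circles, but continuing rearrangement points to active thymopoiesis.

Could the tag itself be causing the longevity? Gammaretroviral enhancers can activate genes such as LMO2, and have caused leukaemia in this disease. To explain the whole pattern, though, activation would have to sustain many independent clones for years without any taking over. I would expect that to produce progressive dominance and increasing concentration of sites near growth genes. A persistently polyclonal pool argues against it as the main cause, although individual clones may benefit. Some insertions near such genes are expected anyway, because this vector favours active promoters and enhancers.

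Sharing only a fifth of sites does not imply that the rest have died. Each blood draw samples a tiny part of the pool, so a stable population can give that overlap.

My reading is that long-lived, transduced lymphoid progenitors continue to supply the thymus independently of detectable marked stem cells. I would next apply capture-recapture analysis to the naïve sites across visits to estimate the number of contributing clones, allowing for unequal clone sizes and treating the estimate as a likely lower bound. Alongside that, I would track clone abundance and insertions near oncogenes over time, and compare sites with rigorously purified NK, B and myeloid cells to define the progenitors' lineage range.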